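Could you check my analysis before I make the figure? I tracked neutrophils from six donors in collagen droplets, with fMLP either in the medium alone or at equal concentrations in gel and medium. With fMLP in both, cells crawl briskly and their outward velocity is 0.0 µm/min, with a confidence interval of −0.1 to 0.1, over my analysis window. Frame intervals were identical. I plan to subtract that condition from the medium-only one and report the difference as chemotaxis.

A hasty verdict would wrongly label your difference an underestimate. That problem arises when cells drift outward despite equal added attractant, possibly because collagen binds some and leaves a weak gradient. Subtracting such drift can remove real chemotaxis.

Your control cells are motile, yet their outward velocity sits tightly around zero, so go ahead as planned. For each donor, calculate outward velocity with fMLP in the medium alone minus outward velocity with fMLP in both compartments. Report the mean difference with its confidence interval across donors, and plot the control beside it.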